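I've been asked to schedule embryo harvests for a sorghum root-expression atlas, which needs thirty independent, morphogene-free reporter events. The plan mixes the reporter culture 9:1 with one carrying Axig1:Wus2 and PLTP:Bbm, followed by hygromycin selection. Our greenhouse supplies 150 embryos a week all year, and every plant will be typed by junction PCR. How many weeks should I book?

The usual worry would be counting siblings from one embryo as separate events, but junction typing takes care of that.

What gives me pause is that any rate I assume depends on cells being helped by their neighbours. A signal that is ample where it's made can be too faint by the time it reaches another cell. My reporter-only cells must borrow their WUS, and the lenders would be making it from weak Axig1. That cassette is fine in a single vector, but in a mixture it can produce no events, probably for lack of protein. A schedule based on the usual 10–12% could therefore run out with nothing to show, and extra weeks would be unlikely to rescue it.

So I'll first obtain a morphogene vector with the strong PLTP promoter on both Wus2 and Bbm. With that, thirty events at 10% requires 300 embryos, or 600 with a twofold margin. I'll book four weeks of harvests, starting once the new vector is verified, and revise the total from the first batches.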